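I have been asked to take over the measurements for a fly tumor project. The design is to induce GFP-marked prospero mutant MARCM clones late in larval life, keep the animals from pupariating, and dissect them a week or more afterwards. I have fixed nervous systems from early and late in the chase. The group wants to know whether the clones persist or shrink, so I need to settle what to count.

Many late-induced prospero neuroblasts stop showing GFP as they turn quiescent-like over such a chase, although they still contain Miranda. If I count green cells, I could mistake resting tumors for shrinking ones. I will therefore stain for Miranda and count all cells in each connected cluster of surplus neuroblasts, leaving out the solitary normal ones seen in matched controls. Only then will I score the share carrying GFP at each age. Clustering is unproven as a guide to lineage, so I will check it against young, fully labelled clones.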